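Fluid leaving a kidney tubule chip can show no rise in the injury marker KIM-1 while cells inside are dying, even though a positive control raises it nicely. The marker has to be made and then shed, and some compounds possibly hinder the shedding.

My coral reading has a similar pattern. The solvent dimethylformamide can make fragments expel their digestive threads, by an unknown route, while survival and colour stay normal. In each case the harm is real but doesn't produce the particular response being scored.

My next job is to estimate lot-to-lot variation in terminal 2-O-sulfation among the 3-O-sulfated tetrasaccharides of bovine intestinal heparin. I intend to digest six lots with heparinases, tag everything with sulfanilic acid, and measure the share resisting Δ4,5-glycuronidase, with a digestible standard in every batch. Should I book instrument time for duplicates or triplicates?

Before counting runs, I notice that I too am trusting one response to reveal every positive, although it needs more than the thing I'm measuring. The free 2-OH is my injury, cleavage my marker, and the standard, like the chip's control, vouches only for itself. I'd overestimate sulfation, and triplicates would repeat the error.

Glycuronidase often spares these tetrasaccharides even when the 2-position is bare, probably in part for want of a neighbouring 6-O-sulfate. The schedule should be built around Δ4,5 2-O-sulfatase.

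I'll allow 24 hours at room temperature with 20 milliunits, then paired treated and untreated LC-MS runs, looking for a 79.96 Da loss and a retention change. Repeats of one lot can set the replicate number. I'll also hold back untagged digest and book diode-array time, to check against known compounds for the sulfate's roughly 2 nm downward shift near 232 nm.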